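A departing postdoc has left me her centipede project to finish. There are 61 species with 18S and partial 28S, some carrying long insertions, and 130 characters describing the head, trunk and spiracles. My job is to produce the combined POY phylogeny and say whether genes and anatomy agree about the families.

The routine choice would be to chop the genes at conserved motifs and submit everything unaligned, but that could manufacture agreement. Alignment and tree would be chosen together, letting bases move toward whatever anatomy favors, even at equal costs.

So I will fit the sequences to structural templates, family by family and then overall, confirming stems through changes that preserve pairing. Columns that are secure in every species keep their gaps and go in as prealigned, with equal costs and a fifth state for gaps. Only the doubtful stretches stay free, one fragment apiece, with variable stem tips joined to their loops.

Those long insertions need care. If they sit in different helices, they belong in different fragments. A helix's presence counts as one character, and I will omit the bases of novel helices lacking counterparts.

Then I can add anatomy at weight one, search, and calculate Bremer support. This approach is only lightly tested, so I will judge agreement against separate trees from fixed columns, all sequences and anatomy.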